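A cell biologist naturally assumes that a line sold as lacking the surface sugar heparan sulfate still lacks it. Yet sugar-making cells, of unknown origin, can overrun the culture within weeks, until this negative control binds proteins like its parent.

Similarly, after a gene editor is delivered with the polymer polyethylenimine, edited cells can become scarcer although the edit is permanent. They probably took up the most toxic polymer and fell behind. In both cultures, late samples misrepresent the starting population.

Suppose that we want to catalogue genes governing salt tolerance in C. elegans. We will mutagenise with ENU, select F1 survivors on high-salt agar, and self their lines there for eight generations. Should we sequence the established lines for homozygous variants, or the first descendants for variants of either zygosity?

Here too, unequal reproduction has time to change the membership.

| Cultures | Worms |
|---|---|
| Passaging | Selfing |
| Sugar-free or edited cells dwindle | An allele with lethal homozygotes dwindles |
| Late assay | Late sequencing |

The worms add a genetic twist. An F1 may survive through two heterozygous, recessive loss-of-function mutations. Selection can fix one that suffices when homozygous, while its partner in an essential gene is probably purged, leaving the catalogue short. How often this happens is unknown.

Choose the first descendants, even if later lines breed true and one gene rescues them. Freeze them, sequence them unbackcrossed beside the parent, and keep heterozygous calls. Then compare candidate double heterozygotes with each single at the original salt concentration.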